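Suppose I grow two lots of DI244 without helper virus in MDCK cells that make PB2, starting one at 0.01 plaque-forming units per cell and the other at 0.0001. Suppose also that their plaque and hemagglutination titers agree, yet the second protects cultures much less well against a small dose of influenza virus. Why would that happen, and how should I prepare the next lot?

That is how this system behaves. Production at 0.0001 leaves both titers normal while giving much less DI RNA and over tenfold weaker suppression. Neither titer measures interference.

The cause has not been settled. Because the cells provide PB2, particles without the DI segment may multiply and be counted while contributing no interference. Alternatively, the segment may be copied or packaged poorly during the longer culture. Finding weak suppression at equal titer would not distinguish these explanations, and you can fix the problem without choosing between them.

Start the next lot at 0.01 and harvest at peak plaque titer. Avoid 0.1, which suppresses less well despite similar DI RNA. Add 125 μL of each lot per million ordinary MDCK cells, alongside a medium-only control, and challenge with standard virus at a multiplicity of 0.01. A challenge of 10 would mask the difference. Plaque the 24-hour supernatants on ordinary MDCK cells, and keep the lot that lets the least virus out.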